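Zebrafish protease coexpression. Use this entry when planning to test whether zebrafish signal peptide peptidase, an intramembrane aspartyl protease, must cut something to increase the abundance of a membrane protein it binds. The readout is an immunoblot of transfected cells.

1. Replicate transfections with vector, wild type, an aspartate mutant and a PAL-motif mutant retaining both aspartates. SPPL2c's aspartate mutants bind Frey weakly and fail to raise it, yet its inactive PAL mutant succeeds. Those aspartates may hold Frey away from degradation, or their replacement may distort the protease.
2. Verify matched expression and mutant inactivity on a known substrate, since the fish enzyme could differ.
3. If both mutants lose the increase, confirm binding by co-immunoprecipitation before favoring cleavage.
4. If either inactive mutant preserves it, record cleavage as unnecessary.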